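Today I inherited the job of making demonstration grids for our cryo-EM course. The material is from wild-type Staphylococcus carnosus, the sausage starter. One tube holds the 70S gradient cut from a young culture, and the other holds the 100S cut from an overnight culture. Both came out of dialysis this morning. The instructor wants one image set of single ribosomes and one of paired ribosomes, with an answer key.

I can't write that key from the tube labels. Staphylococci have long-form hibernation promoting factor (HPF), and a ribosome collected with an HPF dimer attached can probably bind a second ribosome afterward. Both tubes could look full of real pairs.

I'll image both and mark dimers wherever I find the recurring 30S–30S contact. The evidence doesn't cover every species, so I need my own counts. If the instructor needs a set with singles only, I'll request a strain missing HPF or its C-terminal dimerization domain.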